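Give cultured human cells extra copies of a scarce threonine transfer RNA, and a GFP control can yield more protein despite almost lacking the matching codon. Possibly that RNA reads related codons too. Divide your favourite gene's output by GFP, and its response shrinks.

Now shine ultraviolet B daily on one face of a mouse's ear. Deep pigment increases there but, for unknown reasons, decreases on the shaded face, so comparing faces exaggerates the gain. In both cases, the treatment has reached the control.

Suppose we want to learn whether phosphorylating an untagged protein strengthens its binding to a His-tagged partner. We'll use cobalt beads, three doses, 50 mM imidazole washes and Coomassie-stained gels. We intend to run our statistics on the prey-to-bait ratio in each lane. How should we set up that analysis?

Before choosing a test, notice that this reference also experiences the treatment, so the ratio may blend two responses. The bait band is our GFP, or our shaded skin. If it rises with binding, it behaves like GFP, and we could dismiss a real effect of phosphorylation.

And under stringent imidazole washing, bound prey can indeed increase bait recovery. Whether our pair does so needs checking, so include bait alone, and each prey without bait at every dose. Hold bait input constant, subtract the background, and run your statistics on bound prey from independent replicates. Show recovered bait in its own panel, and divide by it only if it proves indifferent to prey.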